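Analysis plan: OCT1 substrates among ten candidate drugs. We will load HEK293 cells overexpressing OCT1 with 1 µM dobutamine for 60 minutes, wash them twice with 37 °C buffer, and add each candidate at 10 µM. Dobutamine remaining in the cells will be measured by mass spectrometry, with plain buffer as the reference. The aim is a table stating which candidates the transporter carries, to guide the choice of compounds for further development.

Faster release will not be required for a substrate call, because a substrate can slow efflux. In these cells, 10 µM sumatriptan, well below its uptake Km, roughly doubles dobutamine retention, probably by inhibiting export through OCT1.

We will measure remaining probe at time zero, 30 seconds, and 2, 5 and 10 minutes, and report treated-to-buffer ratios. The earliest samples will confirm equal loading and catch early loss. Ratios above one will be reported as retention.

Expressing and empty-vector cells will also be loaded to similar levels, and probe will be measured in cells and buffer at 0 and 2 minutes, with and without each candidate. Faster release that depends on OCT1 will count as trans-stimulation. Slowing confined to expressing cells will indicate that the effect needs OCT1, if only for the candidate's entry, whereas slowing in both lines will point to another route.

Any candidate that slows release or leaves it unchanged will be entered as unresolved. We will measure its own uptake in both lines before listing it as a non-substrate.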